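A slow process and a failed one look alike until enough time has passed, so a deadline suited to fast material understates what slower material can do.

Morpholinos, which make cells skip a chosen piece of RNA, illustrate this. Their effect peaks within days in flat cultures, but can build for weeks in lab-grown retinal tissue, possibly because they enter slowly and persist. Measured on the flat-culture timetable, a useful molecule appears worthless.

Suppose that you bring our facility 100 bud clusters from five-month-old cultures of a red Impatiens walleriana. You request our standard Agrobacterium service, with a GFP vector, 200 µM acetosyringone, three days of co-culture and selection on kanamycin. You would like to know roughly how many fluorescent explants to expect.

Our standard service also takes its timetable from quicker material. Your clusters correspond to the retinal tissue, and the three-day transfer to the early measurement. Expect a few fluorescent shoots at best, a result that would make your plant seem far less transformable than it is.

The comparison does not explain the delay, whose cause is unknown. Nor should you count on simply looking later, because transfer to antibiotics suppresses the bacteria that deliver the DNA. It is the co-culture that must be extended.

These clusters transform well only after six or seven days. Expect GFP in roughly three in ten explants then, with fewer stable plants, although the evidence is limited and cultivars may vary. Ask us for six days at 24°C in darkness, with ten clusters per 100 mm dish on agar-free filter paper holding about 40 µL of inoculation medium. Paper this dry controls overgrowth for up to ten days, so always request the two changes together.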